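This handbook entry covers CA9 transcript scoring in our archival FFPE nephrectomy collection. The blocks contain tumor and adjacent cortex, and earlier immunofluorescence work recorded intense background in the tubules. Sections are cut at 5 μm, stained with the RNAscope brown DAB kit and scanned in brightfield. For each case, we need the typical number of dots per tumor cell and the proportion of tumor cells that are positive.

1. Run the standard kit protocol without adding a photobleach. DAB is read by transmitted light, so the tissue's fluorescence cannot obscure the dots. That glow matters when these blocks are stained with Opal dyes. In that case, an alkaline peroxide bleach belongs between AMP3 and the first HRP reagent, since doing it ahead of the probes costs signal. A brightfield run gains nothing from it.
2. Carry out the kit's peroxide block, target retrieval and protease digestion in their normal order. The block suppresses endogenous peroxidase, which would otherwise deposit stray DAB. It is a different treatment from the alkaline bleach and is appropriate before hybridization.
3. Include PPIB and dapB on adjacent sections. The first shows whether an old block still holds detectable RNA, and the second reveals nonspecific staining.
4. Hybridize, amplify and develop as the kit directs. Keep the hematoxylin light, because a heavy counterstain can hide small dots.
5. Score the cases whose controls pass, using the same scan settings so that the counts are comparable.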